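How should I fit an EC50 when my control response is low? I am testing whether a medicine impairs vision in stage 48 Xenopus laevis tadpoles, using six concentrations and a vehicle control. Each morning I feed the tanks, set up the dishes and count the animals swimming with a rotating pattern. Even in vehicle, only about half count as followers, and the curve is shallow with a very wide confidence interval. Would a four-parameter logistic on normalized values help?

The usual move is to rescale the vehicle group to 100% and fit, but that cannot recover directions from animals that never swam. You are testing just after a meal, when tadpoles often stay still. Your response is the fraction scorable multiplied by the fraction of those that follow, so the curve mixes activity with sight.

Check your records for motionless animals, then repeat with a fast. Finish the last meal 24 hours before testing and move every group into fresh, food-free medium at its assigned concentration. Skip the morning feed, test without food, and feed afterward. Advice to feed before and during testing belongs to avoidance training.

Score at 15 minutes, reverse the pattern, score 15 minutes later and average. Tabulate immobility by dose, because the medicine itself could suppress swimming. When you fit, don't force the bottom to zero, since blind swimmers often go the right way by chance.

How much fasting will help is uncertain, as the rule comes from bench experience. Pilot it with vehicle and your top dose, checking activity and health.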